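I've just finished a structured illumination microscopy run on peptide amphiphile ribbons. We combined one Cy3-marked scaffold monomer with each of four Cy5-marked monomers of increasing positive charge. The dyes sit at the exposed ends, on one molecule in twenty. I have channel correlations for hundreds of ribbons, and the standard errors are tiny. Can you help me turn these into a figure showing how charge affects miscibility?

A quick plot could credit charge with differences caused by labeling. Exchanging the fluorophores can move both the average correlation and its spread, even with your placement, and extra ribbons won't fix that.

Nobody can yet predict the shift, so remake and image every combination with the colors exchanged. Plot both versions. If the trend reorders, or shifts rival the charge effect, don't rank from microscopy.

Build your qualitative ordering on dye-free samples instead. Look for circular dichroism deviating from the mole-fraction-weighted pure signals, supported by both monomers approaching similar deuterium exchange kinetics in mass spectrometry.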